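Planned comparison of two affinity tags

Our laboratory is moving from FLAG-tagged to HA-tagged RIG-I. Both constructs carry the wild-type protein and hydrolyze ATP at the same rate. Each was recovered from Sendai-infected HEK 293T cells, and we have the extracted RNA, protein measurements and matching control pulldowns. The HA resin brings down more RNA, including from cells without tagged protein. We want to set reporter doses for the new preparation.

We will treat the extra RNA as ordinary dilution. That assumption fails for hydrolysis-deficient RIG-I, where host RNA apparently ties up the protein, excludes viral ligands and leaves the eluate essentially inactive. Both constructs here hydrolyze ATP normally and can release host duplexes.

We will therefore scale the starting HA dose by the HA-to-FLAG ratio of RNA yield per recovered protein. Twice the yield would suggest about half the potency and twice the dose. A routine titration, with each resin's control signal subtracted, will set the final amount.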